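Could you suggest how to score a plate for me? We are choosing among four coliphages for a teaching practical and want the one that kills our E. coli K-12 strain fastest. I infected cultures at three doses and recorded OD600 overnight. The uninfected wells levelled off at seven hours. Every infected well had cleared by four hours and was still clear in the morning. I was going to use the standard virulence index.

An area score counts only the killing that occurs inside its window. Phages that lyse after the control plateaus therefore look inactive if integration ends there, which is why host range screens need a fixed 0–24 hours. Your wells all cleared well before the plateau, so use the standard index as planned. At each dose, integrate OD from zero to seven hours and calculate 1 − (infected area/control area). Integrate these values over log dose, divide by the log dose span, and pick the phage with the highest score.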